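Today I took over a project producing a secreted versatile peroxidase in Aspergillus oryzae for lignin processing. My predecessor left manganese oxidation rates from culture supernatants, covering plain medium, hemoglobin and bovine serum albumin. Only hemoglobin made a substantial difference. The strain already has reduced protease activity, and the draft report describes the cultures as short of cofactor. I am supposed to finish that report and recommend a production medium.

I cannot yet defend the sentence about cofactor. Adding hemoglobin changed both heme and protein supply. For manganese peroxidase in A. niger, heme-free soy or skim milk can deliver the entire benefit, while hemin may do nothing. That holds even in a ΔprtT host, so our low-protease background does not settle the matter. Nor does the albumin control, since albumin can miss most of the protein effect.

I have a different fungus and enzyme, and results are inconsistent between labs even for A. niger. I need to test this here.

First, I will prepare soy protein and skim milk at 50 g/L and autoclave both for 15 minutes. I will sterilize hemoglobin by filtration so that heating does not handicap it, and dissolve hemin on the day of use.

Next, I will set up replicate flasks of each protein at several doses, including 5 and 7.5 g/L. Plain medium, hemin alone and hemin with soy will complete the set. Each flask gets 5 g/L casamino acids so that amino acid feeding is a less likely explanation. The A. niger settings of 25 °C, pH 4.5 and 200 rpm are only a starting point for this host.

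Then I will collect four daily samples, subtract the appropriate blanks, and compute R = (heme-free protein − plain)/(hemoglobin − plain) at equal times and doses.

If R reaches about one, I will report that added heme is unnecessary for that titre and recommend the better protein, provided we can accept an undefined medium and harder purification. If hemin helps, heme supply deserves attention. If neither helps, I will describe the cause as unresolved.

Finally, protection from leftover proteases is only a hypothesis. Before suggesting it, I will track activity in cell-free spent medium with and without protein or protease inhibitors.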